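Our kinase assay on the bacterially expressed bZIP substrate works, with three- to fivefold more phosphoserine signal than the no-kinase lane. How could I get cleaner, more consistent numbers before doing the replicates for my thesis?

Three- to fivefold is a workable window, and the biggest gain will probably come from making sure that both the reaction and the detection are linear. Assuming you're reading this by western, I'd run two pilots.

First, take samples at 0, 5, 10, 20, 40 and 60 minutes using your current kinase amount and a third of it. Then blot a twofold dilution series of the strongest sample. Choose a time when signal is still rising steadily and a load where halving the sample halves the signal.

Check any clear no-kinase band too. It may be antibody binding to unphosphorylated protein, but E. coli kinases can sometimes phosphorylate a recombinant substrate, raising the baseline and possibly occupying your sites. Incubate some substrate with and without lambda phosphatase in its buffer with 1 mM manganese chloride for two hours at 30°C. If phosphatase weakens the band, treat enough for all your replicates, repurify to remove the phosphatase, and confirm that your kinase restores the signal.

If the band survives, try less substrate or more dilute antibody. If it persists, Phos-tag gels give the fraction phosphorylated without a phospho-antibody, while radiolabelled ATP is better for low incorporation if you have access.

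For the replicates, fix those conditions and tighten the handling:

- Use single-use aliquots of kinase, substrate and ATP, and spin the thawed proteins to remove aggregates.
- Make a master mix, start with ATP (typically 100 to 200 µM with 10 mM magnesium chloride), and stop with SDS buffer at exact times.
- Block with 3 to 5% BSA in TBST, since milk phosphoproteins raise the background.
- Normalise to the substrate band in the same lane, using a total protein stain before blocking.
- Use fluorescent detection if available, or unsaturated digital ECL, with one antibody lot and one background subtraction method.

It's also worth making one large phosphorylated batch now and running an aliquot on every gel. Subtract the no-kinase signal and report values relative to that reference, because dividing by a faint control band makes fold changes jump around.

For the thesis, run at least three independent experiments on different days, ideally with two protein preps, and plot each as its own point after averaging technical duplicates. Include no-ATP and kinase-only controls, plus a kinase-dead version if you have one.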